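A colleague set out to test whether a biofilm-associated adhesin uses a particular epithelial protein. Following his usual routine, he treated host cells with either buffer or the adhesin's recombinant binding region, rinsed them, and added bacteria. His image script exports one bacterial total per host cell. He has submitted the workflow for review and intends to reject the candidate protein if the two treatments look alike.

That rejection would be unsafe. An adhesin involved in biofilms may self-associate, so the added fragment could hide the epithelial protein while tethering clusters of bacteria. Similar totals can result, with or without added zinc.

Make a different adhesin with the same ligand the main competitor. Retain both existing treatments, add a nonbinding relative, and match protein molarities. Have the script report the proportion of bacteria in clusters too. Inhibition specific to the new competitor supports a shared ligand. Tethering remains tentative, so check whether fragment-coated plastic selectively retains adhesin-expressing bacteria.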